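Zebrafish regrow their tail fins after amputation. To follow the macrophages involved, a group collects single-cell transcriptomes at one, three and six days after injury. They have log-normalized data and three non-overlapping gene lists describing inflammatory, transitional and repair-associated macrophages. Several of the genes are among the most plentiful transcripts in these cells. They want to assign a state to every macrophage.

**1. Why is it unsafe to run `score_genes` and pick the largest value?**

That function compares markers with controls sampled from 25 expression bins. Plentiful transcripts land in the uppermost bin, whose members differ greatly in abundance, so the subtraction leaves a systematic error. The error differs between lists, whether or not they overlap. Because macrophage states differ only modestly, the list with the most favorable error may win nearly everywhere. Using the entire bin as controls leaves the same mismatch.

**2. How should the group calculate the labels?**

Their first choice should be Adjusted Neighborhood Scoring. They merge the macrophages from all three days, since scoring each day alone would alter the controls and inflate batch differences. They then sort the genes by mean expression in the merged set. With a control size of c = 100, they omit markers among the c/2 highest genes, which cannot be matched. A depleted list needs more markers or a smaller c.

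For each signature, they strike its genes from the sorted list and take a moving average of the remaining means, c genes at a time. The decisive move is to give each marker the window whose average is closest to that marker's mean. For a signature with n retained markers, each cell receives:

score = (1/n) × Σ (marker expression − mean expression of that marker's window).

The cell takes the state with the top score.

**3. How can they test the labels, and what can they conclude?**

Every signature should have a mean near zero over the merged cells. If one dominates all independently defined groups, an offset may remain. Given reference labels, they can compare balanced accuracy against ten-fold cross-validated logistic regression trained on the same scores. Falling far short of the regression signals a scale problem, while failure of both means the lists need work.

Even well-matched scores depend on the mixture of cells analyzed, so they cannot prove that a repair state occurs. Gradual changes are better shown with continuous scores.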